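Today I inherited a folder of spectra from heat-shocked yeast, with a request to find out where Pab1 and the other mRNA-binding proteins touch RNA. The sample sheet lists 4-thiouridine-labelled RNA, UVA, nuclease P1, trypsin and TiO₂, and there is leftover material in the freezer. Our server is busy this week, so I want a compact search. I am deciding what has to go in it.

These samples can contain more single nucleotides with two phosphates than any other adduct, despite P1 leaving just one. However much I economise, then, I need +385.9916 Da (4-thio-UMP − H₂S + HPO₃) beside the predictable +306.0253 Da. Otherwise I could lose my biggest class without noticing.

Could that phosphate be on the peptide? The adduct's resistance to protein phosphatase argues for the nucleotide. Independent evidence is scarce, so I'll treat some leftovers with lambda phosphatase and see whether it tops my counts once ordinary phosphopeptides are depleted.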